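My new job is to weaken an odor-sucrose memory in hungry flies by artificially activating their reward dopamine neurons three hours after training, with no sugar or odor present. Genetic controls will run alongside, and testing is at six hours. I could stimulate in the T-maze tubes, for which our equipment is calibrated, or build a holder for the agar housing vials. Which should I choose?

This amounts to replaying a reward signal after learning, and I know that the venue can decide whether a replay has consequences. With real sucrose, the maze would give me a false negative. Sugar needs a housing-type vial without a novel odor, whether the flies were trained in the maze or in vials, and that remains unexplained.

But that restriction concerns flies meeting the sugar itself. Mine will have their reward neurons driven directly, and memory loss produced that way doesn't share the context requirement. I couldn't have deduced that exception, but it is known for this system.

A vial holder would therefore cost me construction and recalibration to solve a problem that this experiment doesn't have. I'll stimulate in the maze tubes at three hours, return the flies to agar, and test at six with the planned controls.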